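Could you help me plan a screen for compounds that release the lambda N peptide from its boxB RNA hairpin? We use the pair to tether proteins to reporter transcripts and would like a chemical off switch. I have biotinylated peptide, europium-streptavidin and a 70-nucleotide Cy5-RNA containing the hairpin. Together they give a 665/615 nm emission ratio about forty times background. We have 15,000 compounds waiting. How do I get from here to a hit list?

This signal arises whenever europium and Cy5 are held close together, whether by true recognition or by a basic peptide sticking to RNA. With the Tat peptide and TAR hairpin, streptavidin detection on either partner can give a bright, largely nonspecific signal that hides inhibitors. Clustering on streptavidin is a plausible but unproven cause. That evidence covers one pair in one buffer, so test yours before screening.

1. Obtain RNA with a disrupted boxB recognition loop, with and without Cy5, and arginine-substituted peptide, with and without tag. Get unlabeled wild-type partners too.
2. Build a second format from N-terminally FLAG-tagged peptide, europium anti-FLAG and a short 5′-Cy5 hairpin. Extra RNA can add signal unrelated to the binding site.
3. Measure R = emission at 665 nm / emission at 615 nm in both formats. Each labeled mutant should bring R toward the no-peptide background. A tenfold excess of unlabeled wild type should remove most of the signal, while unlabeled mutants should not. This step matters most. Keep a format that passes, even if it is much dimmer, and change the tag or RNA length if neither does.
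4. Cross-titrate peptide and RNA around 50 nM each. For FLAG, titrate antibody separately around 2.5 nM, because excess lowers the signal.
5. Incubate partners with compounds for 30 minutes, add antibody, and read 30 minutes later.
6. Calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from uninhibited and competitor-treated wells, and screen once it exceeds 0.5. No-peptide wells cannot show that the signal is displaceable.
7. Confirm hits by gel shift, then test your tethered reporter, an untethered reporter and cell viability. Expect to lose most hits. Suspect another target if a compound is far more potent in cells than in the binding assay.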